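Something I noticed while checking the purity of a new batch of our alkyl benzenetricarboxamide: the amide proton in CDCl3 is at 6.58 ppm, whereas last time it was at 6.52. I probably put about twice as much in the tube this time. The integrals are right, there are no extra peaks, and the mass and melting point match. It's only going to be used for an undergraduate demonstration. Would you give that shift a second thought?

No, I'd go ahead and use it. Benzenetricarboxamides associate through their amide hydrogen bonds, so a more concentrated solution moves the N–H signal downfield, and 0.06 ppm is entirely reasonable for twice the material. Small differences in temperature or water in the CDCl3 can move it too. With the right integrals, no extra peaks and a matching mass and melting point, you have ample evidence that the batch is good.

If the students will compare their spectra with yours, put the mass and solvent volume on the handout and quote the amide peak as roughly 6.5 to 6.6 ppm at that loading, noting that it varies with concentration.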